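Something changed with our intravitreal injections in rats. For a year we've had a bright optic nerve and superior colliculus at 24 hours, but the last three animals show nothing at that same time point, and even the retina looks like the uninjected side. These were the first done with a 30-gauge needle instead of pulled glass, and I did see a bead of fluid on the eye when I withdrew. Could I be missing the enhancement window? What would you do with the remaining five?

The manganese most likely leaked back out, and I doubt you're missing the window. The retina should be bright at 24 hours even if transport has slowed, so a blank retina means the dose never got in or didn't stay. A 30-gauge needle leaves a much larger hole than pulled glass, and the bead you saw fits reflux.

For the remaining five, I'd go back to pulled glass with your usual dose and scan time. Enter about 1 mm behind the limbus, angle toward the back of the eye to miss the lens, and confirm through the dilated pupil that the tip is in the vitreous. Keep the volume to about 2 to 3 µL, inject over a minute or so, and wait another minute before withdrawing slowly. If glass isn't available, use a 33 or 34-gauge needle on a microsyringe with an oblique entry.

Two other causes deserve a quick check. The new assembly may have dead space or trapped air that swallows a microliter dose, so prime it and expel a test volume onto Parafilm. The longer bevel may also have been only partly through the sclera, which would leave a bleb under the conjunctiva. If the stock changed at the same time, make it fresh, or image a 0.1 mM dilution beside water, where it should look clearly brighter.

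Do one rat first and take a quick T1-weighted scan of the eyes within an hour or two. The injected eye should already look clearly different, although concentrated manganese can make the vitreous dark. If it does, and the colliculus enhances at 24 hours, go ahead with the other four. Note any reflux for each eye so that exclusions are straightforward.

The three failures may be reusable after a week or so if your protocol allows it, provided the lens is clear, the retina is undamaged and a new baseline shows no enhancement.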